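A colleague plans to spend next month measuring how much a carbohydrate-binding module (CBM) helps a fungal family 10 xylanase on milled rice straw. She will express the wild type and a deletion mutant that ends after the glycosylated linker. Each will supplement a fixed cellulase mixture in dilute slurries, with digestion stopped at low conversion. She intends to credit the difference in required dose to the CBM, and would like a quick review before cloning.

Most people would start with exactly this pair, and trust the mutant once it proved stable and active on isolated xylan. Those checks miss the trouble. On straw under these conditions, a xylanase left with its linker can need around four times as much protein as the bare catalytic domain to double glucose release. Wild type beats both, but the planned comparison would credit that whole handicap to the CBM. My bet is that the linker clings to straw and keeps the enzyme away from xylan, though I wouldn't rule out plain bulk. Different labs get different answers here, so she should find out how her own enzyme behaves.

She should clone the bare domain as well and produce all three in one host. Next she should measure melting temperatures and set the digestion well below the lowest. The bare domain may melt some 5 °C earlier. I'd suspect either a clipped final helix or the loss of support from the linker. My first try would be a few extra residues beyond that helix, kept only if they restore stability.

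She can then add each protein to the fixed cellulases on her straw, in replicate, from 0 to about 60 nmol per gram of glucan. From the 24-hour glucose curves she should interpolate the dose D needed for a common yield. She needs several such yields, with uncertainties, since slight shifts in a curve can move a dose ratio a long way.

D(bare)/D(wild type) is the net advantage of the CBM with its linker. D(mutant)/D(bare) is the apparent cost of the stranded linker. Her present design gives only their product, and even the bare control need not isolate the CBM alone.

I recommend going ahead with the third construct added, using either truncation if they agree within error and reporting both otherwise.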